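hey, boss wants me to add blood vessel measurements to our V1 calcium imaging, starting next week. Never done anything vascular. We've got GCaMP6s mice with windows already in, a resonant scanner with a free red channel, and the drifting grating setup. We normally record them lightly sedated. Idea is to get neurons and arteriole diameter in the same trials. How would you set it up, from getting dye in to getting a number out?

Inject 50 µl of 2.5 to 5% Texas Red dextran (70 kDa) by tail vein, or retro-orbitally under brief isoflurane, and excite both labels at 920 nm.

Check your sedative first, since chlorprothixene can flatten dilation while neurons still respond. I'd habituate the mice for several days and image awake, tracking running. If you need sedation, pilot about 1% isoflurane without chlorprothixene, or medetomidine, with your vet. At 1%, expect delayed dilation and weaker cell body responses. These effects vary between labs, so check that dilation clearly exceeds blank trials.

Pick a layer 2/3 penetrating arteriole, confirming that flow enters it from a pial artery. Scan at 30 Hz and about 0.5 µm per pixel. Show 15 to 20 five-second gratings separated by 25 seconds of grey, because vessels recover slowly.

Motion-correct, average to 5 Hz, and measure width at half maximum across the vessel's short axis. Report percentage change from prestimulus baseline, expecting roughly 5 to 15% awake.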